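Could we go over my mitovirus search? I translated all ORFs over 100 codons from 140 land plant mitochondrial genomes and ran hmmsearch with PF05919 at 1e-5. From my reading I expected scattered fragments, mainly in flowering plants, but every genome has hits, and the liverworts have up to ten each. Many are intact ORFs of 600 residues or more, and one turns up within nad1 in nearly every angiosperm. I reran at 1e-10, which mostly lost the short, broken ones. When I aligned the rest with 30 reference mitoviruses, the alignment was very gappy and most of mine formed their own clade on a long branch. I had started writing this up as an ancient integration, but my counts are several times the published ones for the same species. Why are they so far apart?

Your extra hits are almost certainly group II intron maturases. Their reverse transcriptase domains are distantly related to viral RdRps, and the alignment behind PF05919 has included such proteins, so the profile can pick them up even at strict cutoffs. The ORF within nad1 fits matR, which is conserved in nearly all angiosperms, and liverwort mitochondria carry many intron-encoded ORFs of their own. That also explains the gappy alignment and the separate clade on a long branch, so I'd set the ancient integration draft aside.

To confirm it, run the nad1 ORF and a few long liverwort hits through InterProScan or hmmscan against all of Pfam, and compare their coordinates with the GenBank annotations. I'd expect strong matches to RVT_1 (PF00078) or Intron_maturas2 (PF01348), mostly inside annotated introns.

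Next, build a tree from your release's PF05919 source alignment and identify the groups by their annotated members. If it mixes mitovirus RdRps with reverse transcriptases, make a separate profile from each group with hmmbuild. If it's clean, use it alongside the two Pfam models above.

The short, broken hits that you lost at 1e-10 are your best mitovirus candidates. Endogenous copies usually carry stops and frameshifts, so both the stricter cutoff and the 100-codon minimum select against them. Go back to 1e-5, search six-frame translations without that minimum, and keep only loci that score clearly better with the RdRp-only profile than with the maturase and reverse transcriptase models. Set the bit score margin using known sequences withheld from the profiles. Add a tblastn search with plant mitovirus RdRps to recover decayed copies, using the standard genetic code for the plant genomes. Then check each locus by BLASTX against a database containing both mitoviruses and maturases. Don't discard matches to hypothetical plant mitochondrial proteins, since some are themselves mitovirus remnants.

Before comparing counts, merge adjacent fragments into single loci and check how the published studies treated copies in large repeats. Arabidopsis makes a handy control, because your pipeline should recover its known mitovirus-like sequences and reject matR.

Finally, rebuild the tree from the survivors, including some maturases so that nothing is forced beside a virus. Your loci should mostly fall near the plant mitoviruses. For any that remain ambiguous, align just the polymerase core with both mitoviruses and maturases, and leave them unclassified if neither placement is supported.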